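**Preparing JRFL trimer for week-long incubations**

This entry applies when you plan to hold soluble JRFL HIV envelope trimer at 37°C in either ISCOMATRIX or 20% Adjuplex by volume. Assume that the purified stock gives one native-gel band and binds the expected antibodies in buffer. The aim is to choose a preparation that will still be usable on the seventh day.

Most people would check the stock in buffer and pick the gentler adjuvant. However, JRFL deteriorates fairly quickly in both at 37°C. Even the sturdier BG505 trimer, which survives a week in warm saline, loses detectable apex and receptor-site binding within three days in Adjuplex.

1. React 0.5 mg/mL trimer with 5 mM glutaraldehyde for five minutes at room temperature, and quench with 50 mM glycine, pH 7.5. Cross-linked JRFL withstands a warm week in either adjuvant.
2. Pass it over an F105 antibody column to remove open forms, then repurify by size exclusion.
3. Incubate treated and untreated protein at 37°C, with and without adjuvant, because buffer alone misses the damage. Sample on mixing and on days 1, 3 and 7.
4. Run native gels and measure PGT145 (apex), VRC01 (receptor site) and F105 (open forms) by biolayer interferometry. Absent F105 binding alone does not prove integrity.
5. Divide PGT145 and VRC01 responses by their own preparation's adjuvant-free starting values. Compare raw signals too, since treatment can weaken binding.
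6. Adopt the formulation that preserves the band and your required sites.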